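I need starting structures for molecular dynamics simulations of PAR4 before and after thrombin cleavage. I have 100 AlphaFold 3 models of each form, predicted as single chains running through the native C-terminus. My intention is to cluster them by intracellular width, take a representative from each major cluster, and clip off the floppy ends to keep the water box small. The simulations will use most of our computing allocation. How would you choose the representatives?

The floppy C-terminal end was still present when the helices were positioned. AlphaFold 3 sometimes lodges that segment in the cavity meant for G protein or arrestin, and even a poorly scored segment can favor a wider bundle. Clipping it now could leave you simulating the collapse of an artificial cavity and attributing that motion to receptor biology.

Rebuild the candidate pool first. Display the tails in your current clusters and note which lie inside the receptor. Next, stop both input sequences at one position shortly past helix 8, leaving the signal peptide out of the uncleaved form. Produce about 100 fresh models per form, making sure helix 8 survives and that moving the cut slightly changes little.

Overlay the old and new width distributions. If a wide cluster vanishes, suspect the tail and do not spend simulation time on it. Choose representatives from the new clusters, noting whether the N-terminus occupies the ligand pocket. Open models may persist through that docking or through training bias. Treat each as a possible starting conformation, and do not use cluster sizes as equilibrium weights.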